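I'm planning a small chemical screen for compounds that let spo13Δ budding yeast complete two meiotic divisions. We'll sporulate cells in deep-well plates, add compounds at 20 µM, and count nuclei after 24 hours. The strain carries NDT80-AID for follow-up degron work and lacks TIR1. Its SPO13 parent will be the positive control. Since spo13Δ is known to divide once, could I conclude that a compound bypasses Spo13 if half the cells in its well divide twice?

Your definition of a hit assumes that a mutant with an extra engineered allele behaves like the textbook mutant. That is risky when the allele affects a controller of the process being scored. A tag may leave much less protein than usual, and the loss can be invisible in the parent yet decisive once another gene is missing.

For Ndt80 this is known to happen. The degron by itself reduces the protein around tenfold, even in strains without TIR1. Your positive control should look almost normal, while roughly half of the tagged spo13Δ cells can divide twice with no compound at all. An inert chemical could thus give exactly the result you describe, and you could fill a hit list with them.

So no, the tag is itself a suppressor, and you must separate its contribution first. Run tagged and untagged spo13Δ, with their SPO13 parents, in solvent alone under your plate conditions. Compare their Ndt80 at equivalent stages using an antibody against Ndt80, because one against the degron would miss the untagged protein. Preferably screen in the untagged mutant. Measure each compound's effect as the increase over solvent in the same strain, and repeat it in independent cultures. Anything active only in tagged cells is acting jointly with the tag. Reserve the claim of bypass for compounds that work with native Ndt80.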